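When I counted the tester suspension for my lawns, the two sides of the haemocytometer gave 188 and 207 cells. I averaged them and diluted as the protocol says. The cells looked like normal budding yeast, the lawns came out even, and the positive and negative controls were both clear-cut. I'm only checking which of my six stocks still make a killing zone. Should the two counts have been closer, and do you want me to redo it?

No, those counts are fine, and there's no need to redo anything. Random sampling alone gives a standard deviation of about 14 on a count of 200, so a gap of 19 between the two sides is entirely ordinary. Averaging them was right, and even lawns with clear-cut controls show that the assay worked.

Go ahead and score your six stocks. Any clear zone counts as positive, whatever its size, and a quick photograph of each plate will give you something to compare against next time.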